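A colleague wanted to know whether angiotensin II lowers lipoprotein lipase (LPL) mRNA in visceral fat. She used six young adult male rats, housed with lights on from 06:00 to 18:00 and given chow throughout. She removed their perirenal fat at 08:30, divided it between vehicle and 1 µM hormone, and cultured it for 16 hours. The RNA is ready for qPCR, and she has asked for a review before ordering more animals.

The next rats should be euthanized starting at noon, six hours after lights-on. Keeping them fed was right, since fasting can abolish the response, but feeding alone is insufficient. The inhibitory signal passes through phospholipase C β4 (PLCβ4), which is abundant from the middle of the light phase until lights-off. That probably explains why fat taken at those times responds, whereas fat taken at lights-on or mid-dark may show nothing even after overnight treatment. Her collection, 2.5 hours after lights-on, is untested and close to an unresponsive time, so a flat result would be inconclusive.

She should leave food available until euthanasia, dissect promptly, record each time and freeze a piece for PLCβ4 protein. Additional rats should follow shortly after noon.

Because the timing evidence is thin, she should first compare 06:00 and noon collections. For each rat, ΔCt is LPL Ct minus reference-gene Ct, ΔΔCt is treated minus vehicle ΔCt, and fold change is 2^(−ΔΔCt). A reliably larger ΔΔCt at noon would support the new schedule.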